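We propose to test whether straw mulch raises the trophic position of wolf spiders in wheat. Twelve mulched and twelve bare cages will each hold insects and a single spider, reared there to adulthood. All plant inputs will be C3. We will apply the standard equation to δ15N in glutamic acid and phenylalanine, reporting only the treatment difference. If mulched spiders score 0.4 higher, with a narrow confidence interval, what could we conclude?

I paused over the use of a general calibration on an atypical subject. Such transfers can fail, as when a protease site that works in a test tube is barely cut inside cells. Spiders seem to widen the gap between these amino acids by only 1.9‰, against the assumed 7.6‰, so their absolute positions run about 0.75 low without a separate term.

To distort your answer, though, that error would have to differ between treatments. With one spider per cage, every chain contains exactly one spider step. Both means carry the same offset, and subtraction removes it.

You could conclude that spiders in mulched cages feed about 0.4 of a level higher, counting any microbial links beneath their prey. Go ahead with the standard equation and report the difference as proposed.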